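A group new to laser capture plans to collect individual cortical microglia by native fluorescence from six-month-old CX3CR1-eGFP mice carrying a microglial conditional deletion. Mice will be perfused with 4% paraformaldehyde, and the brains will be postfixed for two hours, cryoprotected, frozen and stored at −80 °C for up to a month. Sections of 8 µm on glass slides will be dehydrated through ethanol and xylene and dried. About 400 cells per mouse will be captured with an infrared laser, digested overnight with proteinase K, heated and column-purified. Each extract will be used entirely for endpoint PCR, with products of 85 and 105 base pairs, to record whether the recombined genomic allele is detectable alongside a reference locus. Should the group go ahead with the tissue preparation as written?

The preparation has to leave microglia visible and their DNA amplifiable.

Formaldehyde crosslinks and damages DNA, but the fixation is brief, proteinase K and heat will release much of the template, and products of 85 and 105 base pairs tolerate considerable fragmentation. A month at −80 °C should do little harm.

Template could be scarce because 8 µm sections cut through many nuclei. However, 400 diploid cells contain at most 400 × 2 = 800 copies of an autosomal locus, and even 10% recovery leaves 800 × 0.1 = 80, or 80 ÷ 2 = 40 for an allele present once per cell. With the whole extract used, that is within reach of endpoint PCR.

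Infrared capture may also lift fragments of neighbouring cells. That would distort a measurement of deletion efficiency, but a little unrecombined DNA should not prevent detection of the recombined allele, which is the only stated aim.

Visibility is less certain. Soluble eGFP leaks from unfixed sections, but perfusion and postfixation anchor it before cutting. Autofluorescent granules at six months should be distinguishable from filled microglial cell bodies. Retaining the protein, however, does not guarantee retaining its fluorescence. That depends on its folded, hydrated structure, and ethanol, xylene and drying can sharply reduce the signal even after fixation. Microglia are small, dry sections without coverslips image poorly, and the plan has no second way of identifying the cells. The reporter is strongly expressed and enough signal may survive, but no stated fact ensures this.

Simply omitting dehydration would create another problem, since infrared capture from glass needs dry tissue to lift reliably. The uncertainty therefore concerns only slide processing and can be settled with spare sections.

The group should go ahead with fixation, freezing and storage as written, with one precaution before dehydrating the study slides. A spare section should be viewed wet, taken through the full solvent series, and viewed again on the capture instrument over the length of a collection session. If microglia remain distinct, nothing needs changing; otherwise, they should be labelled before dehydration with an anti-GFP antibody carrying a solvent-stable dye. Confidence in the PCR is high, but confidence in capture by native fluorescence is only moderate until that slide has been seen.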